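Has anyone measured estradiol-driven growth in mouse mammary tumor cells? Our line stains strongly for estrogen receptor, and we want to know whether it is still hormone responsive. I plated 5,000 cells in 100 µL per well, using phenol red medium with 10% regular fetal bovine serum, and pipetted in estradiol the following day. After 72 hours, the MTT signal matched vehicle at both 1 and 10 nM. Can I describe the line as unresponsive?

Not yet. Human breast cancer cells release unidentified factors that promote growth and mask their response to estradiol, and dense wells left for days let these build up. The evidence comes from one laboratory and two human lines, so treat it as a possibility to test in mouse cells.

Your result does not establish receptor saturation either. That much serum supplies only about 7 pM estradiol, and phenol red does little. What matters most is taking the used medium out. Extra hormone, repeated doses and extra volume all leave the secreted material behind.

1. Plate about 1,000 cells in 100 µL and allow overnight attachment.
2. Add 5 µL of 1 µM estradiol to 5 mL of fresh, warm medium to make 1 nM. Prepare control medium with the same amount of solvent.
3. Draw off essentially all the plating medium, a few wells at a time so nothing dries. Immediately run 100 µL of the appropriate medium down the wall.
4. Do this again every 24 hours until you read the plate, vehicle wells included.
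5. Keep an unchanged set alongside, and run both schedules at your old and new densities. Read separate plates on days two and three.
6. Calculate (treated − blank)/(vehicle − blank) with each condition's own vehicle, and verify it by counting cells. Choose conditions where the response lasts and cells stay subconfluent.

Controls often grow more slowly with daily changes, so check under the microscope that you are not simply aspirating cells. These small volumes are adapted from 12-well work, which is another reason to run the pilot.

To see whether your line secretes an inhibitor, include one-fifth volume of filtered medium from a three-day culture at each change, and give comparison wells fresh medium instead. If the used medium shrinks the response, you have a likely explanation for your flat plate.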